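In at least one Lactococcus lactis strain, the 70S ribosome fraction from exponentially growing cells shows abundant 100S dimers on cryo-EM grids after sucrose gradient purification and dialysis. It can yield roughly half as many usable dimer particles per micrograph as the 100S fraction from stationary cells, although grid counts do not give proportions in solution. It is natural to treat an exponential-phase 70S fraction as pure monomers. Doing so risks putting dimers in your negative control and overlooking useful particles.

This bacterium dimerizes its ribosomes through the long form of hibernation promoting factor (HPF), which is itself a dimer in solution. One unproven possibility is that single ribosomes carrying an HPF dimer sediment at 70S and capture a partner later. Alternatively, existing 100S dimers could be carried over from an overlapping gradient peak. Either way, collecting the 70S peak does not guarantee a dimer-free grid.

The dimers occur after a single 10–40% sucrose gradient, run at 125,000×g for 80 minutes, and dialysis at 4 °C in buffer with 15 mM magnesium acetate. Allow for them with other protocols and other long-HPF bacteria too. Whether this extends to species that dimerize through ribosome modulation factor, such as Escherichia coli, is unproven.

By default, assume your 70S fraction could contain dimers. To check, count a few hundred ribosomes in uncrowded areas of a screening grid of the dialyzed sample. Score only pairs joined through their 30S subunits as dimers, confirming that contact in 2D class averages. If dimers are rare, use the preparation as a monomer sample and report that background. If they are common, reject it as a dimer-free control. The first replacement to try is ribosomes from a strain lacking HPF or its C-terminal domain.

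If you want a dimer structure, the 70S fraction can supply extra particles. Its dimers reportedly fall into the same 2D and 3D classes as those from the 100S fraction. A workable approach is to classify both sets together and pool them if they mix across classes, picking manually if automated picks are off center or monomers persist. Pooling costs extra imaging and picking, and a gain in resolution is unproven.

Screen the 70S fraction before giving it a role, and use it as a monomer control only if dimers are rare.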